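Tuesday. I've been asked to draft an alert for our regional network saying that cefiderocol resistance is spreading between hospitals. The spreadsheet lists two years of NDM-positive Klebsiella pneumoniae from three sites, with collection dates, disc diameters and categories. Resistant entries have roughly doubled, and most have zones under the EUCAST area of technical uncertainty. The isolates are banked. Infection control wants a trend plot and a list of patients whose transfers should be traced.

Both outputs depend on those resistant labels, and I can't trust them yet. With NDM Klebsiella, cefiderocol discs may wrongly condemn most isolates that fall beneath the uncertain band. Rechecking only the band would leave those errors in my plot. A new agar or disc supplier might even create the rise, so I'll request purchasing records.

The main job is to pull every isolate without a clearly susceptible zone, from both years and all sites, for microdilution. Retesting only recent ones would distort the trend. I'll specify iron-depleted, cation-adjusted Mueller-Hinton broth, an inoculum of 5 × 10⁵ CFU/mL, and incubation in air at 35 ± 1°C for 18 ± 2 hours.

My case definition becomes a minimum inhibitory concentration above 2 mg/L, once I've checked the current table. For each period I'll divide confirmed cases by all isolates tested, then build the tracing list from them.

I can't predict how many will remain, because the evidence comes from few strains and products. I'll refer some discrepant isolates externally. The alert waits, while NDM precautions continue.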